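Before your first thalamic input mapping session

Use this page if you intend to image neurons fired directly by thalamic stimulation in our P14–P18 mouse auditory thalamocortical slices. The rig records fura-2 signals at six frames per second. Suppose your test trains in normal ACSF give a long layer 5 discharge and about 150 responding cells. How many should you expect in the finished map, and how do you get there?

Expect roughly 15 to 30, because most of the 150 fire only during network bursts (UP states).

1. Score early spikes and bursts in layers 4 and 5 over about 10–150 μA. Bursts can have the lower threshold, so weak shocks risk losing direct cells, but thin evidence makes this worth checking. Keep normal ACSF only if reliable early spiking plateaus below burst threshold.
2. Otherwise, set four pulses at 40 Hz to evoke bursts on consecutive trials, typically at 50–100 μA. Much more current may defeat the block.
3. Perfuse high-divalent ACSF (4 mM Ca²⁺, 4.2 mM Mg²⁺) to suppress the network. Replace phosphate and sulfate salts with chlorides to avoid precipitation.
4. Image when bursts are absent and the early field potential persists, which shows that input still arrives.
5. Patch a few cells, since imaging cannot time spikes. Look for EPSPs before 5 ms, spikes before 10 ms (Martinotti-like cells can be later) and jitter under 1 ms. Use 10 μM CNQX plus 40 μM APV to expose antidromic firing.
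6. Log the map as a possibly biased subset, because direct responders may fall silent despite a healthy field potential.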